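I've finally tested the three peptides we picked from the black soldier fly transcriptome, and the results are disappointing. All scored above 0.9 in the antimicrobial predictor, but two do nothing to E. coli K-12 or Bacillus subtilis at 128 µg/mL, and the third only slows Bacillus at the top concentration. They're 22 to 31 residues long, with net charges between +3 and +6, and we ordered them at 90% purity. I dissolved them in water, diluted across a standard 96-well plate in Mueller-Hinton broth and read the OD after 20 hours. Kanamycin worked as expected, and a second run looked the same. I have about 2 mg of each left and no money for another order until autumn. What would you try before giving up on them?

I'd change the assay first, because cationic peptides stick to polystyrene and Mueller-Hinton can mask their activity. Use polypropylene plates, prepare tenfold working stocks in 0.01% acetic acid with 0.2% BSA, and include polymyxin B against E. coli.

Alongside that, expose about 10⁶ washed, log-phase cells/mL to 8, 32 and 128 µg/mL in 10 mM phosphate, pH 7.4, with 1% broth. Plate after two hours, with untreated controls. At 100 µL in duplicate, both experiments need under 0.3 mg per peptide. Killing only here suggests medium interference.

Also check whether the natural peptides have amidation or disulfides that your order omitted. Disulfides can often be formed by air oxidation, but amidation means reordering.

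If everything stays negative, try Micrococcus luteus in radial diffusion, then shelve them. Predictors often give false positives.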